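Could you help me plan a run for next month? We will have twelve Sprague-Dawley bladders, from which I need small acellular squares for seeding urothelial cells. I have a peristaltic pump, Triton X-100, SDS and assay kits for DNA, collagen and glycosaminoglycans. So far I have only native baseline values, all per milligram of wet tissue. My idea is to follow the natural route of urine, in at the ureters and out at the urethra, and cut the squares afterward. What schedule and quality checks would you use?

The DNA and matrix left in a perfused rat bladder depend heavily on how freely fluid leaves it. With only the urethra as an outlet, the organ fills, its wall thins, and much of its collagen and glycosaminoglycan is lost. It also retains two to three times as much DNA as a freely drained bladder. Stretching and slow clearance of debris may explain this, but that is unproven. Your most important change is therefore to remove the apex before pumping.

1. Harvest each bladder with both ureters. Freeze it at −80°C for at least 24 hours, then thaw it at room temperature.
2. Cut off the apex to make the outlet.
3. Connect both ureters to the pump with 26-gauge needles.
4. Start at 3 ml/min, with no added backpressure. If you see swelling or pooling, clear or enlarge the opening.
5. Perfuse 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours.
6. Rinse with deionized water for 24 hours.
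7. Compare DNA, collagen, glycosaminoglycans, DAPI staining and wall thickness with native tissue. You want no visible nuclear material, with matrix content and thickness close to native.
8. Dry a weighed sample to find its water fraction. Dry-weight content equals wet-weight content divided by (1 − water fraction). For example, 30 ng/mg at 80% water becomes 150 ng/mg. That exceeds the usual DNA limit of 50 ng/mg dry tissue, so be ready to add a nuclease step.
9. Test a scaffold extract for cytotoxicity before seeding.

If nuclei persist in a thin wall, inspect the drainage first. Only then adjust SDS to the shortest exposure that clears them. Swapping an SDS hour for Triton tends to leave more DNA without sparing matrix.

These settings rest on limited evidence at one flow rate, so pilot a few bladders before committing all twelve.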